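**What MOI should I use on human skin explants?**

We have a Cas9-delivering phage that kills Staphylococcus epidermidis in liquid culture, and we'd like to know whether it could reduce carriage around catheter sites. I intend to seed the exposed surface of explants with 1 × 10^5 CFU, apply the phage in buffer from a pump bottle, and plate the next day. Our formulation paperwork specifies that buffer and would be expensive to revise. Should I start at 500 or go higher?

Stay at 500, and test the phage swabbed on in hydrogel before you commit to that bottle. With S. aureus on mouse skin, a Cas9 phage that kills in broth makes no detectable difference as a plain liquid spray at that MOI. The same amount in swabbed gel lowers viable counts. Nobody can promise that this carries over to your phage, species or tissue, but you shouldn't count on buffer being good enough.

The best guess at the cause is drying. Your bacteria have to manufacture Cas9 and the guide RNA, which they probably do poorly when short of water. Anecdotally, a small volume is gone from skin in about 15 minutes. Gel might also improve coverage or shelter the particles, so wetness alone may not be the answer.

If gel were cheap for you to adopt, I'd simply use it. Since it isn't, do this first:

1. Prepare 5 × 10^7 particles for each site carrying 1 × 10^5 CFU.
2. Set up colonized explants with buffer allowed to dry, buffer kept moist, or hydrogel. Use equal doses and volumes, and spread them all the same way.
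3. Give each condition its own non-targeting phage control.
4. Time how long the surfaces stay wet, and compare that with how long your phage takes to kill in broth. If a site meant to stay moist dries too early, try a non-absorbent cover or more gel, keeping volumes matched. Whether these help remains to be shown.
5. Plate at 24 hours and compare each treatment with its own control.

If the buffer works even when it dries, you can skip the gel. If nothing works, check the phage's activity and delivery. If only the two moist treatments work, choose whichever is easier for you, and if only the gel works, revise the paperwork and use gel.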